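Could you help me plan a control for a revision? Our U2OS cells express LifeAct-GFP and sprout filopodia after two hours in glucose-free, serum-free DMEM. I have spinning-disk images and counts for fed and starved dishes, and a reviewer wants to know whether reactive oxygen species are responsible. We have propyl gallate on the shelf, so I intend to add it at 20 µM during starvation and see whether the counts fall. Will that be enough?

What stands out is your choice of propyl gallate, which can mimic superoxide dismutase. It probably converts superoxide outside starved cells into H₂O₂, the signal itself. Your counts may therefore rise even though the response depends on ROS.

Run these comparisons for two hours, with matched ethanol and no antioxidant antifade.

1. Starve cells with and without 60 µg/mL catalase, which destroys extracellular H₂O₂. This is the decisive test. Include heat-inactivated enzyme as a control.
2. Keep cells in complete medium with and without 0.2 mM H₂O₂.
3. Give propyl gallate to fed cells, starved cells, and starved cells with catalase.

Score number separately from length. From each experiment's mean counts, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

You can argue for H₂O₂ mediation if catalase suppresses induction and peroxide reproduces it. A propyl gallate increase that catalase cancels strengthens your reply. The dismutase explanation is inferred and the evidence is limited, so measure that increase in your own dishes.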